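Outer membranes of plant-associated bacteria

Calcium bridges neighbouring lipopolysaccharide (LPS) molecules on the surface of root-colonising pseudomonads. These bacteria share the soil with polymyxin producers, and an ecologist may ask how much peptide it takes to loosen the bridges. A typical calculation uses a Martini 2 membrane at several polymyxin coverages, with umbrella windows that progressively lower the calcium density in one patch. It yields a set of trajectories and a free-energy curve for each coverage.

Establish that the headgroup region stays mobile in each window before ranking the curves. Calcium-poor LPS can freeze in Martini 2, together with its ions and water, and added peptide can make this happen at milder depletion. The resulting stiffness may invert the ranking while convergence tests look satisfactory.

For every window, prepare time-averaged lateral density maps of calcium, core sugars and headgroup water, separately and over equal durations. Sharp spots indicate immobile beads. Water is the best indicator because LPS always moves slowly. Over the same frames, obtain each lipid A phosphate's root mean square fluctuation, √⟨|x − ⟨x⟩|²⟩, and plot the mean against calcium density. Freezing begins where spots appear and fluctuations fall below those of the unbiased, peptide-free membrane.

Rank coverages only across densities at which all are mobile. Where none qualify, or steepness follows freezing, the two effects are inseparable. This precaution rests on narrow evidence, and some ordering may be real, so repeat the diagnostics atomistically for your own LPS, with and without peptide.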